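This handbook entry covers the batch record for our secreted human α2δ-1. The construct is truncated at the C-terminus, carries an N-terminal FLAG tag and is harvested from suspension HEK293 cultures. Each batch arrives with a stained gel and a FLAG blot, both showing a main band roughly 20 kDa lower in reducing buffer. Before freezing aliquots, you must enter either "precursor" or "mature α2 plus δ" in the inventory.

Leave that field open until you have tested the batch directly. Mostly uncleaved protein of this kind shows the same drop, for unknown reasons, so neither its direction nor its size establishes maturation. The FLAG blot cannot decide, because an N-terminal tag stays with the large band either way.

1. Write down the loss that cleavage predicts. Truncated δ contributes about 11 kDa plus glycans, which sets the scale for the mass comparison.

2. Blot reduced and unreduced aliquots with a δ-specific antibody. This follows the part that would leave. If the reduced main band still carries δ, it contains uncleaved protein.

3. Stop the gel while small proteins are still on it. Released δ runs near 25 kDa when tagged, and ours may differ slightly. A faint small band beneath a strong large one suggests only minor cleavage.

4. Measure the intact mass of this batch both ways. Incubate one aliquot with 10 mM DTT overnight at 4 °C and another without DTT. Desalt both and run linear-mode MALDI-TOF in sinapinic acid. Uncleaved protein keeps essentially the same mass, whereas cleaved protein loses the amount in step 1. Compare the aliquots with each other, because both can exceed the sequence mass by tens of kilodaltons, probably through glycosylation.

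5. Check that the blot and spectra agree. If they conflict, repeat the reduction under denaturing conditions, since a surviving disulphide can hold cleaved chains together.

6. Enter "mostly uncleaved precursor" if the reduced main species retains both δ and its mass. Enter "cleaved" if it loses δ and the predicted mass. Give no percentage, because neither test measures the fraction precisely.

If aliquots must be frozen first, record both apparent sizes and add: "The gel does not establish processing. This batch is probably mostly uncleaved, possibly with a small cleaved fraction, pending testing." Do not carry that expectation over to a new host or truncation.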